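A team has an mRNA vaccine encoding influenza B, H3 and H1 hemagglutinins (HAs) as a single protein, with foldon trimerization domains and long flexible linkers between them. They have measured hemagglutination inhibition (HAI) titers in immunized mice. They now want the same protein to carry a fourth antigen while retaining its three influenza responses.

1. Where should the addition go?

It should go at the C-terminus, leaving B HA directly after the signal peptide.

2. Why not put it first and insulate B HA with another foldon?

Repeated foldons are workable, but neither they nor long linkers make positions interchangeable. An upstream domain can weaken HAI against B and sometimes the adjacent HA.

3. How should the team check its choice?

Because supporting evidence is limited, they should immunize with the original and extended fusions in parallel and compare geometric mean titers for every strain, with confidence intervals.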